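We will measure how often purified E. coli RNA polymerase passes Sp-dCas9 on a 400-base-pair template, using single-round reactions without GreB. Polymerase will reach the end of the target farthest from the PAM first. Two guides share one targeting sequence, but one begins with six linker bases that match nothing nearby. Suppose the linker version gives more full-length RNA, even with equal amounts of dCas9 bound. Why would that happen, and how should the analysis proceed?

Six unpaired bases on a guide's 5′ end can weaken dCas9 against polymerase arriving from the PAM-distal side, while the PAM-proximal block stays intact. The reason is unresolved. The loose end might help peel the guide off the DNA as polymerase advances, or it might partly collapse the hybrid beforehand.

We will therefore analyze the two guides separately. For each replicate, we will divide full-length yield by the no-dCas9 yield, with occupancy and reaction time matched. A reversed target will serve as the PAM-proximal control, and any failure to block there will prompt a binding check. An increase confined to the PAM-distal template will be reported as an effect of the linker, without assigning a mechanism.

In that event, we will drop the linker. We expect a plain guide still to pass roughly 40% of polymerases. For work needing a tighter block, we will instead extend the plain guide's 5′ end with the reverse complement of its first six or seven bases, which lowers passage to around 10%.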